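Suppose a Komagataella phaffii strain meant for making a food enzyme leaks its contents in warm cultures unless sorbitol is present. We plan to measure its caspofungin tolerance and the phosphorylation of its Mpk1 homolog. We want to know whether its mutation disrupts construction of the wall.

Lysis, drug sensitivity and kinase activation all follow from wall stress. Stress can originate outside wall construction: retained glycerol produces all three in Saccharomyces cerevisiae rgc1Δ rgc2Δ diploids, which nevertheless digest slowly in Zymolyase. Separating the causes therefore requires other measurements.

That precedent is unconfirmed in Komagataella, so begin by checking. Using unstressed glucose-grown cells, divide mutant intracellular glycerol per A600 by the parent's value, and compare Zymolyase lysis. A ratio near one directs you toward wall or signaling defects. If it is several-fold, delete the GPD1/GPD2 equivalents and retest beside an identically modified wall mutant.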